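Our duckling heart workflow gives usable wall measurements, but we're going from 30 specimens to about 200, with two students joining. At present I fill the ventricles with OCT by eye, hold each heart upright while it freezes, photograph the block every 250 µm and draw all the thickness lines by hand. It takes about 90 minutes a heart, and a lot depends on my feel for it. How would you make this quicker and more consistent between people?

I'd standardise filling and freezing first, because differences in distension can't be corrected afterwards, then save time by photographing fewer levels.

- Arrest every heart in diastole with cold saline containing about 50 mM potassium chloride, at a fixed time after death.
- Inject neat OCT, giving each ventricle half the predicted stroke volume. The fill in mL is 0.5 × 0.175 × M^1.05, where M is heart mass in grams, so 0.18 mL for 2 g or 0.47 mL for 5 g. Even one full stroke volume can split the right wall during freezing, probably because the medium expands.
- Stand hearts in moulds, suspended by the great vessels from a simple rack, and freeze four to six together in a dry ice and isopentane bath.
- Photograph only at 25, 50 and 75 per cent of ventricular length, with a fixed camera and a scale and ID in frame. Keep the 250 µm series if you need volumes.
- Tint the OCT so that a Fiji macro can threshold the walls and measure along fixed radial lines, saving an overlay for approval.

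Before changing anything, subsample your existing 30 stacks to see whether three levels and the macro reproduce your results. The best fill may differ for ducklings, so freeze a few spares, reduce the fraction if walls tear, and keep it fixed thereafter. Then have everyone prepare five spare hearts and measure the same ten stacks blind, aiming for agreement within about 5 to 10 per cent.

Spread experimental groups evenly across people and batches, and treat the original 30 as a separate batch, since their filling differed.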